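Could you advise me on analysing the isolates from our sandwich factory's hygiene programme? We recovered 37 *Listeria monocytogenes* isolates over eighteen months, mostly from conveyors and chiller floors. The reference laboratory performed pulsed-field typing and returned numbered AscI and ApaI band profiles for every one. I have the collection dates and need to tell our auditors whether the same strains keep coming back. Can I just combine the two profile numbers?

Yes, you can. Requiring two profiles misleads when a whole clone is untypeable with ApaI, as some *L. innocua* clones are, since a resident may then be discarded entirely. Your *L. monocytogenes* isolates all yielded both profiles, so that concern does not apply.

Give each distinct AscI and ApaI combination a pulsotype name. Choose a persistence threshold beforehand, such as six months, then tabulate each pulsotype's locations and its first and last dates. Report those meeting the threshold, noting that recurrence can reflect either survival on site or reintroduction.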